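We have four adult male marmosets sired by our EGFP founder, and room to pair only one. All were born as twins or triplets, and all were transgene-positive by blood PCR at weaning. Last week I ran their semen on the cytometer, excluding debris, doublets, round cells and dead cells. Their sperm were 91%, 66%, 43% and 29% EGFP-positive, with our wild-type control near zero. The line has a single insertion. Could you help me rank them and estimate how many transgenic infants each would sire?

First establish which males are carriers, because neither result tells you. Marmoset littermates exchange blood stem cells before birth, so a non-carrier can be PCR-positive in blood and untreated skin through his sibling's cells. He can also have substantially fluorescent sperm, despite careful gating, with no detectable transgene in his sperm DNA.

1. Treat all four as unconfirmed.
2. Grow fibroblasts from a skin biopsy of each. Freeze and thaw them, then reculture for at least five days to deplete blood-derived cells. Run transgene PCR with a host-gene control.
3. Process skin from a female with a male littermate in parallel. Her treated culture should lack the Y-linked gene SRY. If it persists, depletion is incomplete.
4. Run PCR on each male's sperm DNA beside known positive and negative samples.
5. Choose a male positive in both sperm and fibroblasts. Expect no transmission from one negative in both, whatever his fluorescence. Repeat weak or conflicting tests with purified sperm, since semen can contain immune cells.
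6. Now predict transmission. With n inherited, unlinked, hemizygous insertions, the fraction of offspring receiving at least one is 1 − 0.5^n. Every confirmed son in your line should therefore transmit to 50%. A mosaic founder would need test breeding instead.
7. Check that prediction by genotyping the infants through the same fibroblast procedure.
8. Measure expression separately in the tissue you study, because an inherited transgene can be silent.

Do not rank even the confirmed males by fluorescence. Spermatids share protein through cytoplasmic bridges, so sperm lacking the gene can glow. The whole population tends to shift in brightness, and your percentages reflect how far that peak crosses the gate.

Evidence for fluorescent sperm in non-carriers is thin, and its cause is unproven. There is no known frequency or safe cutoff, so test your 91% male too.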